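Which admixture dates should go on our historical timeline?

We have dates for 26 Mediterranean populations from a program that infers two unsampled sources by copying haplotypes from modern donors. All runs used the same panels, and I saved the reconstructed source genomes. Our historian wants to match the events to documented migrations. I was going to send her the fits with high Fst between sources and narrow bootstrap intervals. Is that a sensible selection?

Check whether your donors can separate the sources before sending any dates. Dating relies on how ancestry changes along chromosomes, and the program detects those changes through the panels. Panels equally related to both sources give it little to work with, however large the source Fst. Bootstrapping reuses the same panels, so a date can look precise and still be much too young.

Estimate Fst, written F, from sources a and b to every panel p. Use Weir–Cockerham with site-specific sample counts, as a ratio of sums, and omit fits with a nearly empty minor source. Then compute:

Rst = average over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Sort by Rst, as no threshold has been established. For the lowest fits, see whether both sources have the same nearest panel, and obtain dates by an independent method. Keep conflicting dates off the timeline until you understand them.

Rst is only loosely tied to expected accuracy, and evidence on the dating bias is thin. You can test it by simulating events of known age and leaving the true sources out of the donors.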